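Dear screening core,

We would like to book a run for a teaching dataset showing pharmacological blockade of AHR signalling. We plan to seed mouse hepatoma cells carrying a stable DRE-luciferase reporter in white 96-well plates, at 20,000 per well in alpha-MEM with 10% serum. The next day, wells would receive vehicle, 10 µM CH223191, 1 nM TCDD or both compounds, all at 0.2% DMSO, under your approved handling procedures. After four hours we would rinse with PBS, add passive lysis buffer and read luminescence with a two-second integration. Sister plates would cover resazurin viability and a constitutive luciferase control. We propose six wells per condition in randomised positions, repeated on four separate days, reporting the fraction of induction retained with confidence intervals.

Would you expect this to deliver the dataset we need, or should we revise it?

The result we expect is a strong TCDD signal that falls when CH223191 is present, so let's ask how that picture could arise, or fail to arise, for the wrong reason. The first possibility is that the antagonist dims the readout by harming cells or inhibiting luciferase. Four hours leaves little time for cell loss, the rinse removes most free compound, and the viability and constitutive luciferase plates address both explanations directly.

A less visible problem would be a mismatch between antagonist and agonist. CH223191 is ligand selective, and it blocks some classes of AHR agonist poorly, which none of those controls would reveal. Here, though, we are using TCDD, the kind of halogenated ligand it blocks well, and it is active against the mouse receptor. Although 1 nM TCDD is a strong stimulus, 10 µM antagonist is a ten-thousandfold excess and should give substantial inhibition even with some binding to serum. We do not need complete suppression to teach the principle.

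Then we have timing. Four hours is enough for receptor activation, transcription and luciferase accumulation in a responsive hepatoma line. The short exposure also limits metabolism of the antagonist, which could otherwise let the persistent TCDD regain the advantage. Adding the compounds together should be adequate at this concentration ratio.

Could the medium distort the baseline? Serum and tryptophan photoproducts can activate AHR weakly, so the antagonist alone may read below vehicle. That would be interpretable, because we have all four conditions and can calculate induction against the appropriate baseline with and without antagonist. DMSO is matched at a tolerable level, and white plates limit light spilling between wells.

I would expect this to deliver your teaching dataset, and I would go ahead as planned. The risk of a misleading blockade appears low, and I am quite confident of a clear reduction in induction, although the exact fraction retained will depend on the reporter line.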